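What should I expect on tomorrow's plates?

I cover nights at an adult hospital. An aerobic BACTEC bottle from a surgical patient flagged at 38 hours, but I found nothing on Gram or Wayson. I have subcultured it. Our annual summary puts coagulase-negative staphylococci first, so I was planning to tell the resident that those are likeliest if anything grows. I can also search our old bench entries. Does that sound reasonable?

I would tell the resident that most such bottles grow nothing, but that yeast is the leading possibility if this one does. Two negative smears do not exclude candidemia.

Staphylococci top your summary, but they are nearly always spotted, so very few remain after two stains. Wayson also picks up most Gram-negative rods overlooked on Gram. It recovers only a minority of overlooked yeasts. As a working estimate, expect about half of the remaining isolates to be yeasts, mainly Candida albicans, and ask the day shift to watch for them.

That estimate rests on limited evidence, so check it against your bench entries. Pull at least a year of patient bottles, using the Gram reading entered before any rereading. For each organism group, count those found on Gram, those found only after Wayson, and those missed twice. Divide the last count by the group's total for its double-miss rate. Divide its Wayson finds by all its Gram misses for its rescue rate. Finally, divide its double misses by everyone's double misses. That last fraction is the one to quote on future calls.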